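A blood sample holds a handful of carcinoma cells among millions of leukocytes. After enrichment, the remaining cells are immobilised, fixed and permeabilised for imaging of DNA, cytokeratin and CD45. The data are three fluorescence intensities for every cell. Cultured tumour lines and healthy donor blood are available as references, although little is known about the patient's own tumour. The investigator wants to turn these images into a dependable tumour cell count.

Most people would first pool directly conjugated antibodies to cover as many cytokeratins as possible. To see why that can fail, write a cell's signal as S = N × f × b. Here N is the number of cytokeratin sites, f is the fraction occupied, and b is the light contributed per bound primary. Detection requires S to exceed a threshold T set by background.

Pooling raises f, but f cannot exceed one. Whenever N × b is below T, even perfect coverage fails. For weak expressers, the shortfall can reach about nine cells in ten. Cells with large N pass easily and conceal the problem.

The remaining factor is b, which rises when several bright secondaries attach to an unlabelled primary. To keep leukocyte background low, the secondary must ignore the CD45 antibody. IgG1 primaries therefore call for an IgG1-specific secondary and a CD45 clone of another subclass. This leads to the procedure.

1. Dilute antibodies in PBS with 1% BSA, 0.05% Tween 20 and Fc block, and keep incubations at room temperature.
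2. Bind unlabelled CK3-6H5, AE1 and AE3 for 30 minutes at a starting concentration of 5 µg/mL, and wash three times.
3. Allow 20 minutes for Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, IgG2a CD45-PE clone 5B1 at about 1:11 and DAPI at 0.5 µg/mL.
4. Wash three times, image, and tally nucleated, CD45-negative cells above T.
5. Calibrate concentrations, exposure and T from the weakest relevant line, unspiked blood and a sample without cytokeratin primaries.
6. Test linearity with replicate spikes near 10, 100 and 1,000 cells per line, expressing recovery as 100 × detected / spiked.

Raising b cannot help when N is zero or the cell was lost. Counts before staining, with matched direct and indirect aliquots, distinguish loss from dimness. Practical support is limited to a few lines and does not separate amplification from dye and concentration, so measure recovery on your own system.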